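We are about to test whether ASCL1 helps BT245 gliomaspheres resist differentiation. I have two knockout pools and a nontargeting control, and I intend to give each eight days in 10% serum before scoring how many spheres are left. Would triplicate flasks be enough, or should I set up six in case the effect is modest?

A sphere count in serum is the product of two successive events. First, the starting population attaches, in controls and knockouts alike. Later, after a period of cell death, spheres grow back, and this step depends on ASCL1. Day eight captures mainly the first event, so extra time will help you far more than extra flasks.

One workable setup is 1 million dissociated cells per T25 in high-glucose DMEM/F-12 with 10% fetal bovine serum. To be safe, start with cells that have never met serum and keep the floaters when feeding. Grow each pool in stem medium too, so that you can recognize a general growth problem.

Examine the flasks every week and leave them in serum while cells are dying. BT245 controls pull away from ASCL1 knockouts by about three weeks. Estimate spheres per flask as the mean of ten random fields multiplied by the ratio of flask area to field area. If you make lysates, take floating and attached cells separately, since attached controls can silence ASCL1.

Start with triplicates, count on day 21, and take the final count between days 28 and 35.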